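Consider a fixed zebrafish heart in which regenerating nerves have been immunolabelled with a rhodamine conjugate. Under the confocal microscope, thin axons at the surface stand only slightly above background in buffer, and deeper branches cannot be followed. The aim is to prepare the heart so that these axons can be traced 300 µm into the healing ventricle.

Write the net signal as S = B × R × T, where B is unattenuated brightness in buffer, R is the fraction retained in the mountant, and T is transmission. Refractive index matching raises T. However, iohexol and similar iodinated agents lower R for xanthenes, including rhodamine, as their concentration rises. Standard RIMS, at 80-88% iohexol, therefore sacrifices emission for transparency. It follows that other solutes should supply part of the index. Equilibrate and mount in OPTIClear (32% iohexol, 25% thiodiethanol and 20% N-methylglucamine, all w/v, pH 7-8). Expect some residual dimming, and check surface brightness and depth in a spare heart, since the tissue evidence is mostly from brain.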